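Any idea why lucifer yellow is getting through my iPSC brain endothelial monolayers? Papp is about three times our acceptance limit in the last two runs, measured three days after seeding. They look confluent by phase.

My best bet is that the junctions are weak or have pinholes, which phase contrast won't show. These monolayers often peak around 48 hours after seeding, so day three may also be catching their decline. Read TEER daily, then immediately before and after the assay.

If TEER never rises, suspect seeding or the differentiation. Seed a single-cell suspension at your protocol's full density, commonly up to a million cells per cm², on fresh collagen IV and fibronectin. Try 10 µM Y-27632 for the first day, use fresh retinoic acid, and check what changed two runs ago, especially supplement lots or iPSC passage. If TEER peaks and then falls, assay a day earlier.

If it drops during the assay, handling is the likely cause. Use warm buffer containing calcium and magnesium, minimize washes, and keep tips off the membrane. Scattered bad inserts suggest scratches, whereas uniform leakage suggests the cells or buffer.

If TEER stays high, check the measurement with fresh dye and standards in the same buffer, and verify the area, volumes and units in your calculation.

Include a coated cell-free insert and, if possible, a batch that previously passed. Stain the leaky filters for claudin-5 or ZO-1, looking closely at the rim. If junctions remain patchy, restart from an earlier iPSC vial.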